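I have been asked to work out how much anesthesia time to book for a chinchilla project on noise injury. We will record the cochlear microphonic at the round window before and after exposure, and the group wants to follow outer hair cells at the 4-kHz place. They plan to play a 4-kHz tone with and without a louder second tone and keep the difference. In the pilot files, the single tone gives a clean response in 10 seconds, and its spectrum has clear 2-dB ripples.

A booking based on those 10 seconds would be far too short. If the louder tone, the suppressor, sits beside the 4-kHz probe, it isolates cells at the traveling-wave peak, whose currents largely cancel. I should expect the complex difference, CM(probe) − CM(probe + suppressor), to lie about 18 dB below the plain microphonic. The ripples are no comfort, since a component that small can produce them.

Matching the single-tone signal-to-noise ratio takes 2 × 10^(D/10) times the averages for a residual D dB down. That is about 125 times, or 21 minutes per condition.

I will instead propose a 4-kHz suppressor at 55 dB SPL and a 1.9-kHz probe at 30 dB SPL, from separate speakers. The suppressor selects the place, and the lower probe drives those cells nearly in phase. At roughly 8 dB down, the factor is 13, or about two minutes per condition if the new probe records equally cleanly.

These sizes rest on little evidence, so I will pilot neighboring frequencies before booking time for both conditions, repeats and both sessions.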